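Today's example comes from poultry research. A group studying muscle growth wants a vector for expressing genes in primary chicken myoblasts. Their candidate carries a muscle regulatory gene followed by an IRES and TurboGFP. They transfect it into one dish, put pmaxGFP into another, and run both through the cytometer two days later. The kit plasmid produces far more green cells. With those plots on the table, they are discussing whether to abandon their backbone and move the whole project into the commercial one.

Before they decide, they need to put the identical reporter into both backbones. Why? The cytometer counts a cell only if it outshines autofluorescence. Make every cell dimmer and some drop out of the count, although they contain just as much DNA. You might think two related GFPs would be interchangeable, but simply replacing the kit's reporter with its nonaggregating relative TurboGFP lowers both brightness and percent positive.

So your first step is to match the reporter exactly, right down to its translation start context. Your second is to match its position. The first gene in a bicistronic message gives roughly two-thirds of the expression it would give alone, and a gene behind an IRES gives about a third of that. Here, moving the entire insert into the kit backbone takes care of both steps.

Third, transfect myoblasts with equimolar amounts of three plasmids. Call the candidate A, the kit backbone with their insert B, and the original kit plasmid C. Include a nonfluorescent plasmid for gating, and repeat on different days, because culture conditions and reagent can move the results twofold.

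Fourth, take ratios within each day, for intensity as well as percentage. A/B tells you about the vector, and B/C tells you about the insert. What did the group originally measure? They measured A/C, which is those two effects multiplied together.

Fifth, interpret the pattern. If A and B agree and C beats both, the insert explains the gap, and changing backbones will gain them nothing. If B beats A, test the promoter and intron first.

Finally, see whether the positives blend into the negative peak, since that makes the count sensitive to brightness. To claim a difference in delivery, measure it separately, perhaps by plasmid qPCR on isolated nuclei. The evidence behind this reporter effect is thin, so let your own B/C tell you how much the insert matters in chicken cells.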